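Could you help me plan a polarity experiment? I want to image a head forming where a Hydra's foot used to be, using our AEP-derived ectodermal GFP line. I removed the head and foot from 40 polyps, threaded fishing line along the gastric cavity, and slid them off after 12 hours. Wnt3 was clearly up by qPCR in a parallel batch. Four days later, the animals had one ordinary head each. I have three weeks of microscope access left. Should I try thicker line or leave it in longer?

I would first change the strain and add a second cut, because either issue could explain your result.

Basel and 105 form ectopic heads after prolonged injury, whereas AEP can give essentially none. All three upregulate Wnt genes, so your qPCR confirms only a wound response. In addition, a regenerating oral end suppresses head formation at the other end, probably because it regains its inhibitory ability first. Even Basel would give few or no aboral heads with your procedure.

1. Obtain Basel, or 105 if Basel is unavailable. Run it beside your GFP line and that line's parental stock.
2. Amputate the head and foot immediately before threading.
3. Thread lengthwise and leave the line in for 12 hours.
4. Remove the line, cut off the oral half, and keep the aboral half, tracking which end is which.
5. As a positive control, impale headless, footless Basel transversely through the middle of the column for 12 hours. Treat some of your parental stock the same way.
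6. Add impaled intact animals as a negative control, and an immediate-withdrawal group to isolate wound duration.
7. Four days after injury, count ectopic tentacles per animal. Include everything from single tentacles to complete heads.

If Basel responds and your stocks do not, suspect their background and do the imaging in Basel with a stain. If the positive control also fails, check your handling. Once the assay works, you can test TCF dependence by recovery in 5 µM iCRT14, which should give fewer ectopic tentacles than 0.05% DMSO.

Evidence for the strain difference is limited and concerns transverse wounds, so AEP's failure after lengthwise threading is an expectation that this pilot will check. Use the frequencies you measure to decide how many animals to prepare for imaging.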